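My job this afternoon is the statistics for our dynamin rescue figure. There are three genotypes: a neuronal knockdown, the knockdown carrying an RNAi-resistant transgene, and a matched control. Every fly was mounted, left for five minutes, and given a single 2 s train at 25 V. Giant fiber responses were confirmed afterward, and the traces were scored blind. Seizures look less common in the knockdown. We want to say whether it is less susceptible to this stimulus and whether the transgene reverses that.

An endocytic knockdown that seems resistant makes me look at the stimulus log. Such a result can mislead when animals work their way up a voltage ladder, because subthreshold trains appear able to suppress later seizures, in some genotypes especially. The remedy then is to start other flies high and see whether the resistance survives.

Here, though, the 25 V train was the first and only one any animal got. Protection from preceding trains cannot account for the difference, and time on the mount was equal too. I have no reason to request another schedule.

So I will tabulate seizing and non-seizing flies among the working preparations and plot each proportion with a binomial confidence interval. Fisher's exact test will cover the two planned comparisons, knockdown against control and rescue against knockdown, with a Holm correction. If the knockdown is lower and the transgene brings it back up, I will write that the knockdown reduces susceptibility at 25 V and that the effect is rescued. The legend will give the stimulus and group sizes.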